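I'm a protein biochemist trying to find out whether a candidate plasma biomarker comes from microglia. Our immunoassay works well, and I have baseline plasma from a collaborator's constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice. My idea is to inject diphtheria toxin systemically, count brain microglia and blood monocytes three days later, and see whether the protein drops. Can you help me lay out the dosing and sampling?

Plasma concentrations reflect release from cells all over the body, so a drop could follow the death of any population your injection reaches. In these mice that includes lung interstitial macrophages, which actively express both drivers. Expect them to disappear with about one tenth of the toxin needed to reduce microglia, without any warning from blood monocyte counts.

Start with a multi-organ expression atlas. Collect lung and any other tissue with cells expressing both Tmem119 and Cx3cr1, and see whether those cells also make your protein. Assign mice to single injections of 0, 50, about 150, or 500 ng, adding toxin-treated littermates without the receptor. Take plasma and all tissues together on days 1, 3 and 7. Keep the first harvest, since lung cells may already be returning by your planned endpoint. Measure absolute numbers, distinguishing interstitial macrophages from the plentiful alveolar ones.

If the protein falls at a dose that depletes lung cells but spares microglia, that argues against a purely microglial source. A fall only at 500 ng remains ambiguous, because lung monocytes can decline too. The tenfold figure is a rough guide, so rely on your own titration.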